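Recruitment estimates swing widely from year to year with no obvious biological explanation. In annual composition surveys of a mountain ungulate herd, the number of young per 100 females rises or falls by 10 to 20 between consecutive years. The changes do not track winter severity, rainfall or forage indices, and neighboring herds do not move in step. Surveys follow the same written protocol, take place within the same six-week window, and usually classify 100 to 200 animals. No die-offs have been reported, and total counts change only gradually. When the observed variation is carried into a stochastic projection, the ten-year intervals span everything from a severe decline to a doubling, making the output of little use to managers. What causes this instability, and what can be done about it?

The likeliest cause is sampling error. With 75 females and 30 young, the estimate of 40 per 100 has a standard error near 9, so consecutive surveys will often differ by 10 to 20 through chance alone. Projecting that noise as real annual variation inflates the intervals.

Three things can add to it:

- Mothers cluster, so finding or missing one nursery group shifts the ratio. Cover all parts of the range and bootstrap by group.
- Visibility and classification vary with date and observer. Check for both effects, narrow the window to about two weeks, and train observers.
- Where yearlings resemble adult females, a varying share of both sexes gets counted as such. If yearling counts are implausibly low given last year's young, divide young by adult females plus all yearlings. In a female-only model, apply half that ratio to adults plus twice the yearling females, which restores the yearling males if the sexes are seen equally.

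The quickest check is to compare the variance among years with the average sampling variance. If they are similar, noise explains most of the swings. Repeat surveys a few days apart test this directly.

For the projection, fit a binomial model to the raw counts with a random year effect, allowing for clustering by group. Carry forward only the estimated process variance and uncertainty in the mean. A state-space model that includes total counts should tighten it further. If the series is too short to separate the variances, use the pooled ratio and test a range of process variances from well-studied herds.

Halving the error takes roughly four times the sample, so three-year pooled ratios are often the more affordable basis for management.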